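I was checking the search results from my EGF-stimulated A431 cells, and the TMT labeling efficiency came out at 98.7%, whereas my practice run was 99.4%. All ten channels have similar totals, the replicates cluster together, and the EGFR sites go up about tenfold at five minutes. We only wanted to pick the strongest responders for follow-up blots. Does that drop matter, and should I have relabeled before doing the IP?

No, that drop doesn't matter for your purpose, and I wouldn't have relabeled. An efficiency of 98.7% is good, and a difference of 0.7 percentage points is ordinary variation between preparations. It is far too small to produce a tenfold change or meaningfully reorder your strongest hits. Similar channel totals, clustered replicates and the expected EGFR response all say the experiment worked.

Go ahead and rank sites by fold change, favoring those with consistent replicates, good reporter signal and confident localization. Look at the unstimulated intensities for your top candidates, since a baseline near noise can exaggerate a ratio. Then choose the handful with good site-specific antibodies, checking the residue numbering before ordering. EGFR Y1068 and Y1173 on antibody datasheets are Y1092 and Y1197 in UniProt, which counts the signal peptide.

For the blots, use the same starvation conditions, EGF dose and five-minute stimulation, lyse with fresh vanadate, and probe for each total protein alongside the phosphosite. EGFR pY1068 makes a good positive control, but load lightly for it, around 5 to 10 µg, because A431 cells have so much receptor that the signal saturates easily. The blots may show larger changes than the TMT did, since co-isolated peptides compress reporter ratios.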